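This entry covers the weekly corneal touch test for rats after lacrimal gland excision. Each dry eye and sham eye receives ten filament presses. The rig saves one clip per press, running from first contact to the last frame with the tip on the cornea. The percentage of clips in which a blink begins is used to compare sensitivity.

1. Count every clip in which a blink begins. Such counts can falsely suggest hypersensitivity when they include blinks made after the filament lifts, but these clips end before that can happen.
2. Divide by the number of valid clips and multiply by 100. This already measures the response during pressure, so it needs no further splitting.
3. Compare dry and sham eyes as usual, because release blinks cannot have contributed to the difference. State the clip boundaries in your report so that readers know what was counted.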